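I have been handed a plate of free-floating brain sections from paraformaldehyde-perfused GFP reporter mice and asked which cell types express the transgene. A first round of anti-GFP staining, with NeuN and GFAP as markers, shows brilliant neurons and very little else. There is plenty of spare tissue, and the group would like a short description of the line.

Before I write "neuronal," I need to know that I could see a positive astrocyte. Fixation probably masks GFP epitopes, so thin, dim astrocytes can vanish while neurons still shine. Before blocking, I will heat sections at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. I will stain and image them alongside unheated neighbors, with transgene-negative tissue treated both ways. Evidence for this is limited, so my counts decide. If more astrocytes turn positive while the negative tissue stays blank, I will use heating throughout.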